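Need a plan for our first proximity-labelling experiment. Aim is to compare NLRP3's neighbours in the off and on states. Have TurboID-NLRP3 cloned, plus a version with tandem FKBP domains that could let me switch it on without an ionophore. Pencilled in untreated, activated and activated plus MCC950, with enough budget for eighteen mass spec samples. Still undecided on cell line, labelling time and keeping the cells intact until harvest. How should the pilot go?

I'd use Nlrp3-knockout immortalized macrophages with inducible TurboID-NLRP3, a 15-minute biotin pulse and VX-765 to keep them intact. Settle the conditions by blot and microscopy before spending any mass spec samples.

1. Titrate expression to roughly endogenous levels. After priming (100 ng/mL LPS, three hours), the fusion should form ASC specks with 10 µM nigericin and stay quiet without it.
2. Test the FKBP version with 10–100 nM AP20187, assuming F36V domains. Use it if it's quiet at baseline and most cells respond promptly, since it avoids nigericin's organelle disruption. Forced clustering can make NLRP3 resist MCC950 even with pretreatment, probably by loosening the closed conformation the drug binds. FKBP may or may not do this, so check that MCC950 blocks its specks. If it doesn't, try 1.5–6 µM CY-09 or 0.5–2.5 µM oridonin, which bind differently, and substitute whichever works for MCC950 below. Choose nigericin if neither does, or if upstream trafficking is your main interest.
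3. Prime every group, including untreated, and add 25–50 µM VX-765 to all of them 30 minutes before activation. Add 10 µM MCC950 to its group at the same time. Aim for under 10% propidium iodide-positive cells at harvest. If they still leak, use caspase-1 knockouts and harvest early, before apoptosis develops. ASC knockouts avoid both death routes but lose the speck's neighbours.
4. Compare 10, 15 and 30 minutes of 500 µM biotin, starting as specks first appear. Take the shortest pulse giving a streptavidin blot signal clearly above the no-biotin control. If background is high, induce in biotin-free medium with dialysed serum.
5. Stop with ice-cold PBS washes, then lyse in 1% SDS and sonicate, because mild lysis leaves specks in the discarded pellet. Dilute to 0.1% SDS for streptavidin capture, starting with 1–2 mg protein per sample.

Spend twelve samples on four independent replicates of your three conditions. Use the other six for expression-matched cytosolic TurboID, with and without activation, in triplicate. That control should carry the FKBP domains if your bait does.

Process everything together and check bait recovery before comparing conditions. ASC enrichment that rises with activation and falls with your validated inhibitor is your best sign that the experiment worked.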